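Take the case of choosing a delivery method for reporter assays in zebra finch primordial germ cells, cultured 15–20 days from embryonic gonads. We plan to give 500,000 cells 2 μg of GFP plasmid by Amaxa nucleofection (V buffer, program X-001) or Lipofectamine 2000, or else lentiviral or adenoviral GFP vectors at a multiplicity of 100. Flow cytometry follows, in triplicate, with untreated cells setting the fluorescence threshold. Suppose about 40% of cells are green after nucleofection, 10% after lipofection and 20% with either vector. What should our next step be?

I first want to know what the 40% is a percentage of. The cytometer reports on cells that remain and pass the gates, so anything that lysed or was washed away has left the denominator. Ranking methods this way works for robust cell lines that survive treatment and regrow. Primary finch germ cells are scarce, difficult to expand and unlikely to tolerate dissociation, electrical pulses and plasmid uptake as well.

How much loss would change my choice? Nucleofection loses its lead once its recovery falls below half that of a viral method. As a rough illustration, recovering 20% of 500,000 cells with 40% green gives 40,000 useful cells, whereas recovering 80% with 20% green gives 80,000. A gap that large is quite plausible, although vectors at a multiplicity of 100 can be toxic too. Damaged cells can also become more autofluorescent and cross a threshold set on healthy, untreated cells, inflating the 40% itself.

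I also wonder which cells are green. A cell line is fairly uniform, but a gonadal culture can still contain somatic cells after 15–20 days. A few would hardly matter, but if they survive the pulse preferentially, they could supply a sizeable share of the positives.

So my next step would be to measure live, GFP-positive germ cells recovered per 500,000 input cells before adopting any method. I would repeat the comparison with a viability dye, counting beads and a germ cell marker such as DAZL or VASA, using a fixable dye for that staining. I would collect floating cells as well, and set the nucleofection threshold with cells pulsed with a non-fluorescent plasmid. I suspect nucleofection's lead will shrink or reverse in favour of a vector, but only those counts, taken at the intended reporter assay time, can settle it.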